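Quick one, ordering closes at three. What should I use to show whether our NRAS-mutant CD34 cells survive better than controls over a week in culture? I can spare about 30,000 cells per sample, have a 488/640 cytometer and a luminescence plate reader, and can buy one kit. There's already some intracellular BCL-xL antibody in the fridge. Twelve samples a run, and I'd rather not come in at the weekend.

Order an Annexin V-APC kit with 7-AAD or propidium iodide, including binding buffer. It suits your lasers, leaves room for GFP, and measures death directly, which matters because NRAS can also change proliferation.

1. Plate on Monday, using six wells of 4,500 cells per sample in 200 µL in round-bottom 96-well plates. Stain the remainder for a baseline.
2. Give three wells normal cytokines and three a tenth of that, since rich medium can hide a survival advantage. Fill the edge wells with PBS.
3. Harvest one well per condition on Wednesday, Friday and Monday. At this density they shouldn't need weekend feeding.
4. Spin once, stain for 15 minutes in calcium-containing binding buffer, and run within an hour without washing. Avoid EDTA, and use spare cells, half heat-killed, for compensation.
5. Keep small, dying cells in your gate. Record absolute live counts too if you have beads or volumetric counting, because dead cells disintegrate and percentages miss them.

IL-3 can put KRAS-mutant iPSC-derived progenitors at a disadvantage, though this varies between labs and may not hold for NRAS. If your mutants do worse, check SCF plus FLT3L with and without IL-3.

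CellTiter-Glo is better if you only need overall viable cell yield, but it can't separate survival from growth. Caspase-Glo 3/7 is the alternative if cytometer time is scarce, best read a day or two after cytokine withdrawal. Save the BCL-xL antibody for the mechanism once you've seen a difference, since high levels in survivors don't show that more cells survived.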